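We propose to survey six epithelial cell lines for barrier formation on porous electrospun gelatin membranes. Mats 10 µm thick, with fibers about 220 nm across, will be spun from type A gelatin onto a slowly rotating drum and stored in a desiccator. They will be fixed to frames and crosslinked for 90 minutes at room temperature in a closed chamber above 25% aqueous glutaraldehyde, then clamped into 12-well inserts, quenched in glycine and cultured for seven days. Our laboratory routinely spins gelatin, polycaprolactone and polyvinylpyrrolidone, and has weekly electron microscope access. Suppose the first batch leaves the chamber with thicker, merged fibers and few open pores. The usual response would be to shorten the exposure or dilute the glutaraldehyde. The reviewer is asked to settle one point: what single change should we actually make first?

Dry gelatin fibers going from a desiccator into that chamber meet mostly water. A 25% glutaraldehyde solution is about 94% water by moles, so the closed headspace should approach saturation. A hygroscopic fiber 220 nm across takes up that water quickly, softens and can flow into its neighbors, while the much scarcer aldehyde needs time to build a network. Thick, merged fibers are what I would expect if softening wins and crosslinking then fixes the damage in place.

Could it simply be too much crosslinking? Glutaraldehyde adds a little mass, but crosslinks restrain swelling and flow, so they explain lost pores poorly. Diluting the solution would leave the humidity at least as high while slowing fixation. A shorter exposure might preserve more pores, but risks leaving fibers that swell shut or dissolve over seven days at 37 °C.

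Could the fibers have landed wet on the drum, or fused in storage? Wet deposition is possible, but this laboratory spins gelatin routinely, and the fibers are described as thickening from a known diameter. The desiccator makes storage an unlikely cause. Clamping and glycine come after the damage, and switching to polycaprolactone would change the surface we want to study.

So I need to deliver aldehyde with much less water. A desiccant in the chamber would compete with the reservoir and give poorly controlled humidity. Ethanol is more dependable, because gelatin barely swells in it and glutaraldehyde still reacts.

I would replace the aqueous vapor step with immersion of the framed mats in glutaraldehyde in absolute ethanol. My starting values would be 0.5% overnight, which brings in only about 1.5% water from the stock, followed by an ethanol rinse and the planned quench. I am fairly confident that water is the cause, and less sure of that dose, so before seeding six lines I would image one treated mat after a week in warm medium.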